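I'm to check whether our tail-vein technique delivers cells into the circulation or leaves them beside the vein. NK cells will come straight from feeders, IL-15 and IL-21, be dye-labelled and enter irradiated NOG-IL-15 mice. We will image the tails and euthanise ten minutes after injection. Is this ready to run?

These cells will carry their culture history with them, and history can distort an assay. Pseudomonas bacteria briefly held in buffered saline, for example, can inexplicably form fewer colonies on selective agar.

Unrested NK cells can cause weight loss at 24–48 hours. Two to four cytokine-free days can prevent it, though reports conflict and longer experiments should test that.

Mine may well arrive activated. But that cannot change where the needle deposits them, and the experiment ends long before weight could fall. Resting would alter neither my answer nor the animals' experience. I'll harvest, label and inject as planned, then score the dye left at the injection site.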